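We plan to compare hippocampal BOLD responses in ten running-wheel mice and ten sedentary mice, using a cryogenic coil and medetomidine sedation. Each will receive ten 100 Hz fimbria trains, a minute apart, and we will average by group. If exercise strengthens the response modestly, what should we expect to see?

Your averages assume that one strong stimulus leaves every subject in the same condition. When it tips only some into a lasting second state, each mean depends on how many tipped.

In rats, identical fimbria/fornix trains give a prolonged first hippocampal response about half the time, probably through afterdischarges, and those animals also have larger late responses. If mice do likewise, expect wide scatter, with an exercise effect inflated or erased according to which group has more such sessions.

That is only a suspicion in mice, so plot each first response against its initial baseline, blind to housing. If recovery times form two clusters, label sessions brief or prolonged before averaging. Compare runners with sedentary mice within a class, using each animal's mean of trains five to ten, provided these are stable. Report class counts and the all-animal comparison too, since exercise might change which state occurs.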